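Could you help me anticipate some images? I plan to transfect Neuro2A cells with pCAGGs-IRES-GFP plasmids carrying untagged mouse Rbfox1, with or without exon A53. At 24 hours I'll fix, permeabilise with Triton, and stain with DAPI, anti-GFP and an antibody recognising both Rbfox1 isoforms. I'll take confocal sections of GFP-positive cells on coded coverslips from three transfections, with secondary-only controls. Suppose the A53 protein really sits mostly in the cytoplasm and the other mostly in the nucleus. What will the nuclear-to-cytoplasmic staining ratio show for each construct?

You should see a nuclear-to-cytoplasmic ratio below 1 for the A53 construct, with a bright cell body around a dimmer nucleus. Without A53, the ratio should be well above 1, with staining concentrated over DAPI. GFP is translated separately through the IRES, so it will fill both compartments and simply mark transfected cells.

Because the proteins are untagged, the antibody will also detect any endogenous Rbfox1. To disguise the difference, that pool would have to rival the introduced protein in abundance. Undifferentiated Neuro2A cells express little Rbfox1, while the CAG promoter drives strong expression by 24 hours. The endogenous contribution is also common to both groups, so it would at most pull the ratios slightly together. GFP-negative neighbours in the same fields will show you how faint it is.

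The expected pattern therefore holds. Exact values will vary from cell to cell, but each transfection should give a low ratio with A53 and a clearly higher one without it.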